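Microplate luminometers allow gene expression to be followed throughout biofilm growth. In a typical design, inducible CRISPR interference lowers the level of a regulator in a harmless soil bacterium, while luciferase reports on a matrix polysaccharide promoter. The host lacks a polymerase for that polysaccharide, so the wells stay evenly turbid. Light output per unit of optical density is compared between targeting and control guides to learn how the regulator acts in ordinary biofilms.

Run both guides in a matrix-producing host as well, and draw conclusions about ordinary biofilms from that host. The polymerase deletion may itself change the promoter's response to knockdown, so sharing it between treatments does not remove its influence.

Grow all four combinations together under biofilm conditions. Where aggregates distort turbidity, normalize every combination to total protein from parallel wells. Express each host's response as a ratio and a difference. Such interactions are sparsely documented, but the convenient host is an acceptable substitute only once the responses are shown to agree.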